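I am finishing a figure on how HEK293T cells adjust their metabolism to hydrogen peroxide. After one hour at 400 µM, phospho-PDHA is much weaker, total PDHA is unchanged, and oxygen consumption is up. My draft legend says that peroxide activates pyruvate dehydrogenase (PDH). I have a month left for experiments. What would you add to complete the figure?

Your cells most likely have less PDH activity. Reversible oxidation of Cys488, Cys586 and Cys618 on the E2 subunit, DLAT, can override PDHA dephosphorylation, while glutamine use raises oxygen consumption. The first step below matters most.

1. Assay PDH directly in mitochondria isolated with phosphatase inhibitors, and normalize to protein. Check buffers for reductants, which could undo the inhibition. Keep cell density and timing fixed, because cells can clear nearly all the peroxide within half an hour.

2. Examine DLAT in parallel dishes. Block free thiols with N-ethylmaleimide at lysis, reduce oxidized cysteines with DTT, and label with PEG-maleimide, removing excess reagent between steps. Blot beside a control lacking DTT. Expect up to three DTT-dependent shifted bands, and divide each by the unshifted band in its lane. A band near 210 kDa on a nonreducing gel supports an intermolecular disulfide.

3. Establish the cause. A deficit that survives the kinase inhibitor dichloroacetate argues against phosphorylation. Rescue by Trolox supports oxidation, though Trolox can also lower phosphorylation. Best of all, replace DLAT with the triple cysteine-to-serine mutant, which should resist peroxide. Single mutants protect only partly. Compare each line with its own untreated control, since the triple mutant starts with higher activity.

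4. Feed carbon-13 glucose for five to ten minutes, and divide labeled citrate by labeled pyruvate to estimate flux. Repeat respiration with and without a glutaminase inhibitor. With glutaminase blocked, expect peroxide to lower oxygen consumption.

The mutant evidence comes from your cell line, but other laboratories have had mixed results, so let your own assay decide the final legend. Until then, write: "Peroxide reduced inhibitory PDHA phosphorylation; PDH activity was not measured and may nevertheless have decreased through DLAT oxidation." Leave out "consistent with activation."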